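Sequencing a gland's RNA is meant to reveal which secreted peptides are most abundant. I've been reading that some genes pile up reads in an untranslated tail, for reasons nobody knows, so whole-transcript counts flatter peptides that are barely made. Counting only the coding region is the suggested repair.

What I take from this is that a broad tally can be large while the part of interest is small. Now to my own job.

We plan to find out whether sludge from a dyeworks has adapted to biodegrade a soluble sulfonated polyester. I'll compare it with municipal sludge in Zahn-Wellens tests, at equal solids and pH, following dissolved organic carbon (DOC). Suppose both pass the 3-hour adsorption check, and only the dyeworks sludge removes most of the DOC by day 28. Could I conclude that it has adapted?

I too would be reading a broad tally as one component. DOC loss is my whole transcript, biodegradation my coding region, and carbon held on surfaces my tail, though only the bookkeeping is shared. The dyeworks sludge might simply retain more, and I'd credit it with metabolism it lacks.

The early check can't exclude later sorption, which probably involves breakdown fragments and can make removal far exceed biodegradation. I'll run both sludges in sealed, CO₂-trapped bottles at 100 mg/L solids and 35 mg/L test carbon, measuring oxygen uptake and DOC together. Each sludge needs its own blank. Only higher blank-corrected oxygen uptake would support adaptation.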